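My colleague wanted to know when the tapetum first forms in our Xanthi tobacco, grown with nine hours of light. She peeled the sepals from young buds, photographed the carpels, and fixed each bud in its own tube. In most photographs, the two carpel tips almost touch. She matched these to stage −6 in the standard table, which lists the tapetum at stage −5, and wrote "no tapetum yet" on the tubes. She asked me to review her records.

Section those buds and score anthers and carpels separately in each, distinguishing inner from outer tapetum. Then order the buds by pistil length, measured in the sections. Carpels close too slowly to identify an anther stage: under short days, the inner tapetum appears about two days before the tips fuse, although the table implies otherwise. With tips almost touching, expect an inner tapetum but no outer one, so her labels are probably about one stage too early. That timing rests on limited evidence, and her own sections will test it.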